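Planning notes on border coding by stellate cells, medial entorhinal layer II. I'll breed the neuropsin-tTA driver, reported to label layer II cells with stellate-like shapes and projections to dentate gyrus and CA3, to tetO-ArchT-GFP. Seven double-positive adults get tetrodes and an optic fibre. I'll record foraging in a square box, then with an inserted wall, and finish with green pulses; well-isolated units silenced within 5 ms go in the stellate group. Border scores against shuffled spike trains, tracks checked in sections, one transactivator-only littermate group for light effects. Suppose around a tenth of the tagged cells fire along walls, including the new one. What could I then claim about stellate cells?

I imagine being one of these layer II cells. While the mouse forages, my ArchT sits idle and I fire according to my normal inputs. The wall goes in, and I acquire a field along it. Only afterwards does the light arrive, so neither silencing nor rebound can have shaped my maps. When it does, my own pumps hyperpolarise me almost immediately. A neighbour merely losing my input would usually respond later and less completely, so the 5 ms criterion is reasonable protection, and the littermates cover light alone.

Could I actually be a pyramidal cell expressing the transgene? Drivers are rarely perfect, but the reported shapes and the projections to dentate gyrus and CA3 both identify the stellate population, whereas layer II pyramidal cells largely project elsewhere. To explain the whole result, a tenth of tagged units would have to be pyramidal with every one a border cell, or half would have to be pyramidal with a fifth coding borders. A small leak wouldn't come close. Reelin and calbindin staining of the planned sections would put a number on it.

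Could I have passed the shuffle by luck? Some cells will, but luck would rarely also give me a field along a newly inserted wall.

I could therefore claim that a minority of layer II stellate cells, about a tenth of those tagged by this line and sampled here, are border cells whose firing generalises to a new boundary. That would not show that border coding is exclusive to stellate cells or depends on them.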